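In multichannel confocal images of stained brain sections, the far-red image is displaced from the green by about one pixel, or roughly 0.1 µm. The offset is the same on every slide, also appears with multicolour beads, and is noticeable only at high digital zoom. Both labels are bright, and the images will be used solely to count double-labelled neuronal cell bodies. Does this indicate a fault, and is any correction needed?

No, this is not a fault, and you need no correction for counting cell bodies. A constant offset of about 0.1 µm between green and far-red is normal, and usually reflects residual chromatic aberration or slight differences in alignment between the light paths. Seeing it with multicolour beads confirms that it comes from the instrument and has nothing to do with your staining.

A neuronal soma is typically 10 to 20 µm across, so the shift is at most about 1% of its diameter. That will not change whether a brightly labelled cell is scored as double-positive. Count the images as they are, using consistent thresholds and checking in single optical sections that both labels belong to the same cell, since projections can superimpose neighbours.

The offset would only deserve attention in two situations:

- You later measure colocalisation or distances between very small structures, such as synaptic puncta. You would then measure the shift with beads under the same settings and translate one channel accordingly in Fiji.
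- It grows noticeably or starts varying between sessions, which would be a reason to ask the facility to check the alignment.

Keep the bead image with your data as a record, and go ahead with the counts.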